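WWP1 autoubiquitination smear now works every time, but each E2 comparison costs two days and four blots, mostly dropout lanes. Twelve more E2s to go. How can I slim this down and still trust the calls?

Drop the full dropout series for each E2. Those lanes mostly retest shared reagents that you have already validated, so two lanes per E2 plus shared controls will do for the screen, backed by a quick charging check.

1. Run each E2 with and without WWP1. The minus-WWP1 lane is the dropout to keep, because some E2s build chains or modify themselves unaided.
2. Put your established E2 and a no-E2 reaction on every gel. Six E2s, those two controls and a ladder fill a 15-well gel, so all twelve fit on two.
3. Use master mixes under your current conditions, match E2 concentrations, and start with ATP. Take one time point at which the reference smear is clear but unmodified WWP1 remains, since saturation hides differences. Freeze a later sample for apparent negatives.
4. Try Coomassie in place of blotting. With about 1 µg of WWP1 per lane, loss of the starting band and appearance of larger species are often obvious the same day. Check this once against your blot. If it is too faint, use one anti-ubiquitin blot per gel, or spike in fluorescent ubiquitin and scan directly.
5. Repeat the panel on another day with fresh mixes, scoring strong, weak or not detected against the reference on the same gel. That makes four gels for the whole screen.

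Check each E2 once for charging with E1, ubiquitin and ATP on a nonreducing Coomassie gel, with and without DTT. An E2 that charges but gives no smear is a poor WWP1 partner under these conditions, whereas one that fails to charge remains untested, even if it gives a smear. If an E2 smears by itself, blot for WWP1 or its tag to see whether the ligase is modified. Save catalytically dead WWP1 for surprising positives and the full dropouts for the final figure.

An E2 that cannot carry ubiquitin can sometimes support a smear with a truncated HECT ligase, even when the no-E2 lane is clean. WWP1 may not do this, so check with a catalytic Cys-to-Ala mutant of your reference E2, then of any hit you will claim transfers ubiquitin. If a mutant smears, try shorter times or less enzyme. Report the other positives as "supports conjugate formation".

Keep the stacking gel on when staining or transferring, because the best E2s can drive products into the wells and look deceptively weak.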